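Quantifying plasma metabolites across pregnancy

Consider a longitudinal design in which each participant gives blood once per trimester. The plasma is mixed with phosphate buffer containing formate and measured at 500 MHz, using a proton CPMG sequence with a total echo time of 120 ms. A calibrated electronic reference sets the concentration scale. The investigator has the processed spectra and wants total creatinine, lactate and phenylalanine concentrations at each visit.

Integration alone underestimates these totals, often by tens of percent, because CPMG suppresses protein-bound signal. Albumin falls during pregnancy, so the bias can change between visits. Under fast exchange, however, binding broadens each surviving peak in step with its loss.

At 600 MHz and 80 ms, total concentration is approximately visible concentration × (1 + 0.567 × excess width in Hz). Different settings need their own coefficients:

1. Titrate albumin from 0 to 18 g/L into about 6 mM TSP containing formate, acquiring at 500 MHz and 120 ms.
2. Regress the ratio of protein-free to observed TSP area against TSP's increase in half-height width, less any increase in formate's.
3. Fit one resolved line per metabolite, plus formate, in every plasma spectrum and in protein-free standards with matching buffer, temperature and apodization.
4. Subtract formate's sample-minus-standard width difference from the metabolite's.
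5. Read the corresponding factor from your regression and multiply the dilution-corrected concentration by it.

Check these linewidth-corrected estimates against methanol-extracted aliquots. Add no separate T₂ correction, and exclude vanished peaks and slowly exchanging compounds.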